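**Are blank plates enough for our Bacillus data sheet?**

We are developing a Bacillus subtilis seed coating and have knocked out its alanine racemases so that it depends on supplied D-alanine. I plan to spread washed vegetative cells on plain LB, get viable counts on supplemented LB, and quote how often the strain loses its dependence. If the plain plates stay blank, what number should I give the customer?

**Best answer:** An escapee is counted only if it survives long enough to make a colony. D-alanine builds the wall, so partly independent cells may burst on LB and leave misleadingly blank plates.

Add an osmoprotective agar. Mix equal volumes of two separately autoclaved stocks: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Spread the same independent cultures on both media, with supplemented versions for viable counts. Wait for counts to level off, then confirm colonies on whichever selective agar produced them.

Give both frequencies (confirmed escapees per viable cell plated) with confidence intervals, and rest your claim on the higher. For blank plates, quote a 95% upper limit of 3/N, where N is viable cells plated.

In E. coli, LB can read around tenfold low. That evidence is narrow and nutrients may contribute, so let your own paired plates establish the gap for Bacillus. Check persistence in soil separately.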